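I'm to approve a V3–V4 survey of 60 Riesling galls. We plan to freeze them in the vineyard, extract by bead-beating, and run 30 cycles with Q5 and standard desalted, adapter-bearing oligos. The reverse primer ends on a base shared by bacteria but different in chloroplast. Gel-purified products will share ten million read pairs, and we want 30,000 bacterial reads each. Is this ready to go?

Community shifts in transit would be the obvious concern, but freezing on site deals with those.

What bothers me is that we exclude the host through one intentional flaw, in a reaction equipped to repair flaws. A repair system can't tell which ones were intended. Q5 proofreads, so it can clip off the mismatched base and extend the shortened primer on chloroplast. We could be back at 80–90% chloroplast reads, with most galls far short of their target. Results differ between labs, and an unprotected primer sometimes works for unknown reasons, but I won't stake the run on that.

So it isn't ready. I'll order the reverse primer with a phosphorothioate bond between its last two bases, which blocks Q5's editing, or else switch to non-proofreading Taq. Then I'll sequence a few extracts with both standard and modified primers. Only if chloroplast almost disappears will I provisionally budget on 30–90% bacterial reads, the remainder mostly mitochondrial, and approve all 60.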